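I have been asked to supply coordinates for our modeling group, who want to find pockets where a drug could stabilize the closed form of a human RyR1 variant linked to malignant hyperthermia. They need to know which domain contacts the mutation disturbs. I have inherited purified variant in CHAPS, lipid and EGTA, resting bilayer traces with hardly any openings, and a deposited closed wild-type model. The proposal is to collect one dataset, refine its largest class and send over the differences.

I should secure a verified closed class of the variant, with a matched wild-type control, before sending anything. CHAPS with lipid probably favors opening, and a variant with weakened closed-state contacts may end up mostly open while wild type stays shut. If I compared my largest class with the deposited model, the modelers could mistake ordinary gating movements for damage caused by the mutation.

The resting traces cannot warn me, since both channels would barely open. I will first record both with 2 mM ATP at 40 nM free calcium. If the variant is much more active, I will plan for closed particles being scarce.

I also need our own wild type, with identical detergent, buffer, grid support and processing. Nanodiscs are no automatic escape, because they can cause preferred orientation, and the fluorinated detergents that correct it also affect gating.

Next I will classify a pilot and calculate micrographs as N/(p × f), where N is the particles required, p is usable particles per micrograph and f is the closed fraction. A fraction of one fifth means five times the collection, plus a margin because the variant may resolve poorly.

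A usable closed class may never appear, and I should tell the modelers now. Calcium-free calmodulin is worth trying on both samples, since it can yield both states, and its activating effect on wild type need not carry over to the variant.

I will assign states from the inner helices and gate radius, because an intermediate cap can sit above an open pore. Then I will compare closed with closed and open with open. The biggest changes may lie in the minority closed class.

Finally, open fractions should rank like the stimulated recordings, although they are not physiological open probabilities. This expectation rests on one mutation, with detergent not isolated as the cause, so my controls must decide.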